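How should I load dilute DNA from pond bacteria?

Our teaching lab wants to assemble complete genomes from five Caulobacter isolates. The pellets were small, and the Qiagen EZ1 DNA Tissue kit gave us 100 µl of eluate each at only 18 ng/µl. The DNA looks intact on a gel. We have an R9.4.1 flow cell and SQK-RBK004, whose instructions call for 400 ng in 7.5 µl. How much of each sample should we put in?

Most people would fill the entire 7.5 µl with extract, which here gives 135 ng. Unfortunately, that also adds almost four times the reported tolerance for EZ1 elution buffer. Beyond 2 µl, it appears to inhibit the rapid kit, and sodium azide may be why.

Ordinarily you would just use 2 µl with 5.5 µl of water and forget about reaching 400 ng, because something near 125 ng can still close a bacterial chromosome. Your 2 µl holds only 36 ng, though, so this is an occasion when changing the buffer is worthwhile.

Add an equal volume of AMPure beads to the eluate, flick to mix, wash as usual and elute in about 20 µl of water. Requantify, then divide 400 by the new concentration to get your volume. You can now use up to 7.5 µl, making up any remainder with water.

Treat these figures as provisional, since they rest on limited experience with a different species. Your unused barcodes would let the class compare 2, 4 and 7.5 µl of reserved raw eluate against the cleaned DNA.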